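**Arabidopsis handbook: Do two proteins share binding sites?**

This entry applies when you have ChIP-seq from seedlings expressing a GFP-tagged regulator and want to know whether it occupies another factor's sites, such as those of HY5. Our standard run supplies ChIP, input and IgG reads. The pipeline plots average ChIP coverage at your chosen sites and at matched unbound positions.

1. Plot same-batch input at both sets of positions, because open chromatin alone can raise coverage two- to threefold despite flat IgG and unbound traces.
2. Divide ChIP/input at chosen sites by ChIP/input at unbound positions to cancel that bias. Evaluate the four counts with Fisher's exact test.
3. If the quotient exceeds one, inspect input for a trough, which can mimic enrichment.
4. Before reporting occupancy, show that enrichment is lost in anti-GFP ChIP from untagged seedlings, or confirm it by another assay. Active promoters sometimes exceed input without the target protein.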